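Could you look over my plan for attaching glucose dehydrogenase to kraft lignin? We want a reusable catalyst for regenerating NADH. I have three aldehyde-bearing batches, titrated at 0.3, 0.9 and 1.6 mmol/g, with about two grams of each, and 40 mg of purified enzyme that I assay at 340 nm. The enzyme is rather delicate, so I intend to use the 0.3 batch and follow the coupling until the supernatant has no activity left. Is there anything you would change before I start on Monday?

Make the 1.6 mmol/g batch your first choice. Sparse aldehydes protect an enzyme from distortion on an inert support, but lignin binds protein by itself. Low functionalization probably leaves more hydrophobic backbone exposed, and that contact seems to do more harm than extra covalent bonds. You could lose most of the attainable activity and still see an empty supernatant.

1. Couple a small portion of each batch at 5 mg protein per gram, with identical contact times.

2. Reduce another portion with sodium borohydride, wash it, and only then add enzyme. Its aldehydes are gone, so substantial binding reveals noncovalent adsorption.

3. Assay the washed solids and rank them by activity per gram. Also calculate yield as (offered activity − supernatant activity) / offered activity, and recovery as bound specific activity / free specific activity.

4. If yield is high, recovery is poor and the control binds strongly, mask the backbone. Incubate carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, wash, and bind enzyme for one hour in 10 mM phosphate at pH 8. Attachment is then ionic. If you need it covalent, graft glucosamine and oxidize it with periodate instead. Adding ethanol, glycerol or detergent during binding is unlikely to help.

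5. Wash a sample of the ionic preparation with 3 M sodium chloride and then ethanol, and run both washes on a gel. Protein released only by ethanol indicates remaining hydrophobic contacts.

6. Confirm that your best preparation stays active through repeated reactions.

Budget for recovering roughly a tenth of the free activity even with a coating. If you stay below about 1%, try another carrier. The evidence on density is narrow, with no established optimum or benefit above 1.9 mmol/g, so let your own three batches settle the choice.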